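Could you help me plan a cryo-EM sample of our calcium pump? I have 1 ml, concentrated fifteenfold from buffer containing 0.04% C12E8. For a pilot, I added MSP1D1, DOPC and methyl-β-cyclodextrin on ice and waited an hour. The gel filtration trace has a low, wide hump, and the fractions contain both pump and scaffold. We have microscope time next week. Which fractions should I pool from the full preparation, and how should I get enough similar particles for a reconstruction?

Remake the discs at 30 °C before choosing fractions. Cyclodextrin-driven assembly on ice tends to give sparse, uneven discs even though DOPC is fluid, probably because lipid exchange lags behind detergent capture. Concentrating that hump would carry its heterogeneity onto your grids, and a longer cool incubation is unlikely to repair it.

1. Work out the detergent load. Your concentrator retains micelles, leaving roughly 0.6% C12E8. At 18.6 mM per percent, that is about 11 µmol in your millilitre. Add whatever comes with the lipid.
2. Use glycerol-free buffer. With this much detergent, raise the usual eight MSP1D1 per pump toward sixteen, accepting more empty discs.
3. Set up 100 µl reactions with increasing DOPC, including one with none, since copurified lipid may suffice.
4. Give them 5 minutes to reach 30 °C. Mix in a single dose of cyclodextrin equimolar with total detergent, avoiding an excess that could extract lipid.
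5. Keep them warm for 10 minutes. When you scale up the best condition, allow 15 minutes. Going to 40 °C gains little and risks unfolding the pump.
6. Only then cool to 4 °C, centrifuge for 20 minutes at 100,000 × g, and run cold gel filtration without detergent.
7. Compare peak heights and widths by absorbance at 280 nm. Pool the centre of the sharp peak where pump and scaffold coelute, ahead of the empty discs.

Before freezing grids, dissolve an aliquot in detergent with substrate and compare its turnover per pump with your original stock. Intact discs can show low activity simply because of their lipids. If warming has done damage, step down to the coolest condition that retains activity and a narrow peak.

The cold penalty is established only for empty discs, so overlay the new trace on your pilot at equal loading to see what you gained. Then concentrate the pool and screen grids.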